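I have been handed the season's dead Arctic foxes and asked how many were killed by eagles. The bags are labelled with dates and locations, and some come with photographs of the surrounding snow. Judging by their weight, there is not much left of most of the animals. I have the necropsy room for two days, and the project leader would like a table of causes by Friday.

My instinct is to count punctures that bled, but that requires flesh, and I would end up overlooking the kills that were eaten most thoroughly. What might survive the meal? If a fox snapped at the bird holding it, there could still be feathers behind its teeth.

So I will do mouths first, before handling pushes anything in or out. I need to note whether each was closed, search right back to the throat, and photograph whatever I find. I'll bring clean forceps and dry envelopes, and keep mouth feathers away from loose ones. Someone must identify them, since a ptarmigan dinner tells me nothing.

After taking DNA swabs from wound edges, I'll skin the forequarters, paying most attention to the nape and shoulders. I mustn't dismiss eagles over an unbroken skull or chopped ribs, as they can leave both.

Talon wounds with hemorrhage will count as eagle kills. Eagle feathers in the mouth, with no competing evidence, will count as probable. Mere feeding damage stays undetermined. Support for these signs is slim, so I'll consult the snow photographs and show the probable cases separately.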